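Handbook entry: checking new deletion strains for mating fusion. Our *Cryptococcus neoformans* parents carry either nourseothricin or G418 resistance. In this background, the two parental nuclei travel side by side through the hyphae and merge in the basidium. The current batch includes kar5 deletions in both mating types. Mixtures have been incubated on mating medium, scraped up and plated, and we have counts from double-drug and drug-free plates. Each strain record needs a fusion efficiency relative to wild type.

1. Consider when the nuclei merge. A double-resistant colony requires two cells to fuse and their product to grow. Where nuclei normally merge soon after the cells do, as in *C. deneoformans*, losing KAR5 can lower counts while leaving cell fusion intact. Our strains postpone nuclear fusion until the basidium, so colonies arise without that step. The standard plate calculation applies.

2. Use wild-type, one-mutant and two-mutant crosses from the same day, because mating varies with the medium and incubation conditions.

3. Choose plates with well-separated colonies, since crowding causes undercounting. Correct each count for dilution and plated volume.

4. Divide the double-drug count by the drug-free count. This allows for differences in how many cells were scraped up.

5. Divide each mutant frequency by the wild-type frequency, so that different batches can be compared.

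6. Enter that ratio as relative fusion efficiency, with its spread across replicates. Expect kar5 crosses to score near wild type. The deletion gives no reason to add imaging or heavier platings in this background.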